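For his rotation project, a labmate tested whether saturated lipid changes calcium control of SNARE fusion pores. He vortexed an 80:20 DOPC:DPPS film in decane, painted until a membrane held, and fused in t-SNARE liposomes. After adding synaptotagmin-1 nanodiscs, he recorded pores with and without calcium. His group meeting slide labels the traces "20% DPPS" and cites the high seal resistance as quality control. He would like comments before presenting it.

The label is unsupported. Painting delivers dissolved lipid, and little DPPS dissolves in decane, so a tight seal could be mostly DOPC. Switching to DOPS would make painting easier but eliminate the saturation he is testing.

He should start again with the lipids at 30 mM in water. A 5 µL aliquot, mixed with 1 µL of t-SNARE liposomes (400 µM lipid, 400 nM protein), is dried on the horizontal aperture for 60 minutes under vacuum. He then mounts the cup promptly, fills it with 25 mM HEPES, 10 mM KCl, pH 7.4, and presses the top to open the plugged hole. After filling cis with 25 mM HEPES, 100 mM KCl, he reseals with a brush bearing decane alone. Nanodiscs go in after a cis exchange, once capacitance and baseline are satisfactory.

Evidence for incorporation is still limited and indirect. With 0.5 mM free calcium, he should find synaptotagmin-1 responsive in identically prepared DOPS controls and unresponsive in DPPS, where synaptotagmin-7 should continue to work.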